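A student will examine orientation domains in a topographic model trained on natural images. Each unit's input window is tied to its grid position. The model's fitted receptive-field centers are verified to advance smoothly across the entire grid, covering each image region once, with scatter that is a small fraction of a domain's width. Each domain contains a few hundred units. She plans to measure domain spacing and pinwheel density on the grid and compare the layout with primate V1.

**1. When does an orientation map drawn on a model's grid mislead?**

It misleads when order on the grid is taken to imply order across the image without grounds. Standard topographic ICA is the known example. Its grid has domains, but orientations are scrambled when the units are placed at their receptive-field centers. The favored explanation is that distant grid regions view the same location, though local scatter and sparse sampling might also erase domains. Such a model needs a visual-space plot before any claim of similarity to V1. Scrambling would not alone reject it, as V1's behavior in that plot is not established.

**2. Does that concern apply to her model?**

No. Its centers are verified to follow one smooth progression over the whole grid, so neighbors on the grid are neighbors in the image and remote domains do not overlap. The scatter is too small to mix domains appreciably, and hundreds of units sample each one. Together these properties carry the grid's domains into visual space. Tying input windows to the grid would have been weaker grounds without the fitted centers to confirm the outcome.

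**3. How should she proceed?**

She should estimate each unit's preferred orientation θ and color the grid cyclically over 180°. Next she forms the complex map z = exp(2iθ), subtracts its mean and computes the radially averaged power spectrum. The reciprocal of the peak spatial frequency, in cycles per grid step, gives the domain spacing Λ.

She then finds pinwheels as points around which orientation turns through 180° in either direction on a small closed loop. With N pinwheels in an area A, measured in squared grid steps, the density per squared spacing is NΛ²/A. This has no units, so it can be compared with cortical maps processed with equivalent filtering and edge exclusions. She should make these measurements on the grid, as planned.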